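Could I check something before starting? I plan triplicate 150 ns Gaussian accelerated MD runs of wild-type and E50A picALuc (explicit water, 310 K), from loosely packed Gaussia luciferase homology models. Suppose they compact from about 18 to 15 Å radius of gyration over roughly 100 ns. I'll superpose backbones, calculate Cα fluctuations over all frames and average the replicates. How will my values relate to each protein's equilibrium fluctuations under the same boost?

At first glance, averaging three runs should give each protein's fluctuations under that boost. But that assumes the frames scatter around a stable average structure, and here the proteins are still compacting for about two thirds of each run. Could that drift be small enough to ignore? A 3 Å drop in radius of gyration means many residues move several ångströms, whereas a packed core typically fluctuates by roughly 1 Å. Superposition removes translation and rotation, so the contraction stays in and gets counted as fluctuation. Replicates won't cancel it, because they all contract. Nor can I count on it cancelling between wild type and E50A, since different starting models or collapse routes could look like a mutation effect.

So your values will generally overestimate the equilibrium fluctuations, especially in the segments that move furthest during compaction. I'd discard at least the first 100 ns and extend the runs, since the remaining 50 ns is thin. Compare the proteins only once successive blocks and replicates give consistent profiles.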